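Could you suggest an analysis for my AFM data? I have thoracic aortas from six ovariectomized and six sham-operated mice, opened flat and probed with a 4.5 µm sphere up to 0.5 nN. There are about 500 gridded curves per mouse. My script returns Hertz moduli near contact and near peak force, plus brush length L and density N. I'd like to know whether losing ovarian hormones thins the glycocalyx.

Most people would start by comparing median lengths. However, your grids probably cross both covered and bare endothelium, and your script reports a length for both. On bare cells, stiffening with depth produces a spurious short brush, so a lower median could simply mean more bare area.

Label the curves first, including those without a modulus plateau. Run a two-component Gaussian mixture on log L and log peak-force modulus, take the best of many random initializations, and put each curve in its more probable group. The long, soft group is covered. For the rest, throw away L and N and use the near-contact modulus.

Next, compare covered fraction and geometric mean covered-site length, with one value of each per mouse. Only a fall in the second supports thinning. You can also summarize effective coverage by multiplying the fraction by mean covered-site NL.

The labels haven't been verified by staining, so look for two real clusters and for patches on your maps. If you can spare an aorta, partial hyaluronidase digestion should enlarge the bare group without moving either center much.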